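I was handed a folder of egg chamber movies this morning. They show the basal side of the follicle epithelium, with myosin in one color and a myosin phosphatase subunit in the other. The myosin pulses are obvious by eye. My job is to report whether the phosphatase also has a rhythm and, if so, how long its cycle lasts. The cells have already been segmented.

What would a pulse look like for this protein? Phosphatase gathers at the myosin patch at the expense of the surrounding basal surface, leaving the total almost unchanged. If I average within the supplied outlines, the bright and dim areas will offset each other. Shaving off the borders would leave most of that problem intact.

So I need two measurements per cell, one from the outline and one from a little box on the patch. I'll align each cell by its centroid, average myosin over time, and fit the box within the half-maximum contour of the strongest medial spot, avoiding junctions. Only myosin gets to guide placement. I'll also hold the box still within the cell, since chasing bright pixels can manufacture correlations.

Once the traces are bleach-corrected and scaled to their means, the first autocorrelation peak after zero lag gives me the local period. A rhythmic box inside a steady cell would point to redistribution. I can test that reading by enlarging the box, which should weaken the rhythm, and by checking that the surroundings dim as the patch brightens.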